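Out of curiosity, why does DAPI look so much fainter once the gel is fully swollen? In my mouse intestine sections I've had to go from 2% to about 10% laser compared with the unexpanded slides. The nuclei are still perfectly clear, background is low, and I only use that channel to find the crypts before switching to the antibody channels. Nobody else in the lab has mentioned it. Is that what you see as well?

Yes, that's normal, and going from 2% to 10% is unremarkable. Fourfold expansion spreads the same DNA through about 64 times the volume, so each voxel holds much less dye. DAPI also binds noncovalently, so some washes out during the water exchanges, and staining done before digestion or denaturation is largely lost. Your labmates probably just turn up the laser without thinking about it.

With clear nuclei and low background, you have all you need for finding crypts, so carry on. A few things may make it more convenient:

- Keep the 405 nm exposure brief, since it can bleach your antibody dyes. A fast scan with a wider pinhole and more gain lets you navigate at lower power.
- If you ever want it brighter, restain with 1 to 2 µg/ml DAPI in PBS for about 30 minutes, then re-expand in water. The gel shrinks in PBS, so let it return to full size before imaging.
- For gels stored for several days, stain shortly before imaging, because the signal tends to fade in water.

A quick, low-magnification DAPI tile scan also lets you mark all the crypts at once and leave that laser off afterwards.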